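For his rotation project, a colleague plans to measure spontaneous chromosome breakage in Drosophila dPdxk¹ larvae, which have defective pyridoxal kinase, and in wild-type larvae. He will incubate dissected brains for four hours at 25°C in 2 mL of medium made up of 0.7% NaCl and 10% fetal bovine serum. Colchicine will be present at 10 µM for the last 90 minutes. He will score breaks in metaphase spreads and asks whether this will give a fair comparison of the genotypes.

Most people would give both genotypes the standard colchicine treatment and score the resulting metaphases, and that is the right choice here.

There is a closely related experiment in which it needs more care. When dPdxk¹ brains are incubated in 1% glucose, about two fifths of their mitotic cells keep spindles despite colchicine. That experiment calls for tubulin staining in every group and, if spindles survive, 1.7 mM tyrosine throughout the incubation, with a check that breakage stays similar.

His medium, however, consists of saline and serum with no added glucose. Under those conditions, mutant and wild-type brains both lose their spindles. The mechanism of the resistance is unknown, but he does not need to know it, because the mutation alone does not produce the effect in this medium.

He can follow the ordinary procedure.

1. Rear both stocks under the same conditions and dissect larvae of the same stage.
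2. Incubate the brains side by side in the stated medium for four hours at 25°C.
3. Add colchicine to 10 µM after two and a half hours, so that every dish gets the same 90 minutes.
4. Fix, squash and stain the brains by the lab's usual method.
5. Code the slides, and score well-spread metaphases using the same criteria for both genotypes.
6. Record the breaks and the number of metaphases for each brain, and compare the genotypes with brains as the replicates.

Tyrosine would serve no purpose, since its known benefit is to reduce the spindles that survive in glucose. Pyridoxal phosphate should also stay out of the main dishes, because it supplies the very cofactor that the mutant is short of and belongs only in a rescue control.

The plan gives a fair comparison, and he should run it as written.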